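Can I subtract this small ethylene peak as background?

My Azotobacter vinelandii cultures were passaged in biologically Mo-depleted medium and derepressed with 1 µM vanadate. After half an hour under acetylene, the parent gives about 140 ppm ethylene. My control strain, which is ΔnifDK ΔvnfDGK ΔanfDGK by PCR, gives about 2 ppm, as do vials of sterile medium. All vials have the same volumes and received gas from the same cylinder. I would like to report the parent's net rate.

Counting those 2 ppm as enzyme activity would invent a rate for your control and slightly inflate the parent's. Your subtraction is sound.

A deletion control becomes misleading in this medium when it lacks vnfDGK and anfDGK but still has nifDK. Such a strain accumulates NifDK, which is suspected of taking up the vanadium cofactor, and it can produce as much ethylene as the parent. Yours lacks nifDK too, so none of the three catalytic proteins is available to receive a cofactor. Its agreement with sterile medium is what you would expect from trace ethylene in the acetylene supply.

Subtract the mean background, leaving about 138 ppm. Then calculate the rate, in nmol/min/mL at OD600 1, as net ppm × headspace mL / (25 × OD600 × culture mL × minutes). Do this for each replicate and report the mean and spread. Describe the triple mutant as indistinguishable from the cell-free blank, and keep running blanks with each session, since the impurity level can change with the gas supply.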